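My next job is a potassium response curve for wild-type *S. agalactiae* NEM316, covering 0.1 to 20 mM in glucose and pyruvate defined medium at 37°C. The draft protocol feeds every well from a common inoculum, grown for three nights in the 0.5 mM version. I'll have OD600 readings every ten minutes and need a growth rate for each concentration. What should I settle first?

I need to know what that inoculum contains. Three nights in this recipe can enrich mutants of FabT, the fatty acid synthesis repressor, without visibly altering growth.

I'll sequence *fabT* from the whole inoculum, the stock and parallel Todd Hewitt passages. If mutants are unique to defined medium, I'll first try growing in Todd Hewitt, washing twice in my lowest-potassium medium, and inoculating directly. Selection at other potassium levels is uncharacterized, so I'll also sequence endpoint populations across the range and compare each with the starting pellet before interpreting its rate.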